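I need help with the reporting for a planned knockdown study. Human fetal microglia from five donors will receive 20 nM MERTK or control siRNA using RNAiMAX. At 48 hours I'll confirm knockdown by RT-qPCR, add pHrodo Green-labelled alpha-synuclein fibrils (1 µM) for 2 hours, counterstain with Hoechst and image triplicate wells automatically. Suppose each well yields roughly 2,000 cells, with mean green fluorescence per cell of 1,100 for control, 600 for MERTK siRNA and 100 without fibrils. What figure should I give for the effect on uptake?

Dying cells could take up less fibril, but substantial toxicity over 48 hours should leave fewer cells, and your wells all hold roughly 2,000. Both groups also receive the same transfection treatment, and the signal is measured per cell, so cell death is an unlikely explanation for a drop this large.

Subtracting the background of 100 leaves 1,000 for control and 500 for knockdown. Calculate that ratio for each donor after averaging the triplicates, and give the confidence interval across donors (n = 5). With knockdown confirmed, report that MERTK siRNA reduced fibril uptake, measured as background-subtracted pHrodo fluorescence per cell, by 50% relative to control siRNA.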